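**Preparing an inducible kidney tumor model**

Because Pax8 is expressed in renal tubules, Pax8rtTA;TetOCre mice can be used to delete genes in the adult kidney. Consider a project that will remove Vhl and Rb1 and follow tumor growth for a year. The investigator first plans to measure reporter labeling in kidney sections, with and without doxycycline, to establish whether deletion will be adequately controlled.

A tissue survey should include the places where a mutation could be harmful, in addition to the promoter's usual territory. Kidney sections speak only for the kidney. This driver recombines in thymic epithelium in the absence of doxycycline, even when another target, the oviduct, shows no leak. When it activates T121, an RB family inhibitor, mice die of thymic overgrowth, most likely as a result of that leak.

The outcome depends on genotype. Overgrowth occurs with T121, but not with deletion of Brca1 or Brca2 together with Pten and p53. Neither finding settles what losing Vhl and Rb1 will do.

Section thymus alongside kidney from induced and never-induced reporter animals. Apply an epithelial co-stain and read the signal against Cre-negative reporter littermates. This locates recombination. If thymic epithelium is labeled, test for harm in a small cohort of the actual genotype, with and without doxycycline, comparing breathing and thymus weight with Cre-negative littermates through the full year. If only induced kidney is labeled, proceed and inspect the thymi of the first mutants.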